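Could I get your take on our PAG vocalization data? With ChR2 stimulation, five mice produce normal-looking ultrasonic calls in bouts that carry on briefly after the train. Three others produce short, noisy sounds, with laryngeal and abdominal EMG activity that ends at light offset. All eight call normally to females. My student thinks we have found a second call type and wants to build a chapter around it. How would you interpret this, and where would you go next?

I doubt this is a second call type. The five look like recruitment of the vocal pattern generator, with bouts that outlast the train. The other three look like partial motor activation, forcing air through a larynx that isn't set for ultrasound. Their normal calls to females show the machinery works, and a split by animal points toward the preparation.

The likeliest cause is weak or off-center recruitment of the vocal neurons in caudolateral PAG. Next is spread into neighboring defensive circuits, which could produce real squeaks, already a known vocalization. Stopping at light offset cannot settle this alone, because PAG-evoked calling can also track stimulation closely.

I'd work through it in this order:

- Run a power and frequency series in all eight, roughly 1 to 15 mW and 10 to 50 Hz, measuring power at the tip. If the three produce normal calls with more drive, or the five turn noisy near threshold, recruitment is the likely explanation.
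- Record breathing, EMG, video and audio that includes the audible range. Fixed, short-latency bursts after each pulse suggest driven motor output, while calls organized within expirations suggest patterned vocalization. Freezing or flight points to defensive circuits.
- Compare duration, bandwidth and spectral entropy with each animal's courtship calls and handling squeaks. Search your existing recordings first, since that costs no new experiments.
- Map expression and fiber tips blind to phenotype. Sparse expression calls for better delivery, and misplaced tips for corrected coordinates. Broad spread would justify a smaller injection or targeting PAG neurons that project to nucleus retroambiguus.

I'd take a new call type seriously if it had consistent structure distinct from squeaks, occurred naturally in some context, and could be evoked deliberately from a defined site in a fresh cohort. Until then, have your student frame the chapter around how PAG recruitment shapes vocal output, which holds up whichever way these three turn out.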